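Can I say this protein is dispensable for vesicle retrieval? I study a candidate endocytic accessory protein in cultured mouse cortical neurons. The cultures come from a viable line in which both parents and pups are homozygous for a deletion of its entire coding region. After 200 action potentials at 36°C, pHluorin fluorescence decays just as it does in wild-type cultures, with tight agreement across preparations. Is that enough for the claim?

Best answer: Yes, under those conditions. Normal retrieval misleads when leftover protein can still do the job. A quarter of normal clathrin can sustain retrieval despite poor transferrin uptake, while an eighth fails even in warm cells. Labs differ on this, so anyone depleting gradually should check both readouts against measured residual protein.

Your neurons never had the coding region, so there is no leftover protein to titrate. Compare decay rates between genotypes as usual, give the confidence interval, and report that retrieval proceeds normally without this protein.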